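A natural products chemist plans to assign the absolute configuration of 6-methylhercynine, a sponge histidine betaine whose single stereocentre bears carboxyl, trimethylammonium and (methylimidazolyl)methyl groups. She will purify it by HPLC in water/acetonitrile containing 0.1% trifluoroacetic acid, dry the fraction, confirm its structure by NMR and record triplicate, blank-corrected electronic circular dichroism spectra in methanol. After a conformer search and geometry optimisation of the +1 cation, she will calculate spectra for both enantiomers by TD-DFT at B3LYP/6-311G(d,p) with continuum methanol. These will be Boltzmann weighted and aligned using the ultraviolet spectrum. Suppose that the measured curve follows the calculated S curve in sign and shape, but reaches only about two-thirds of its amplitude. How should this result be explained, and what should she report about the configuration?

Enantiomers give mirror-image circular dichroism spectra, so configuration is read from the signs and order of the bands. Their height is much less dependable. Calculated intensities vary with the functional, the chosen bandwidth and the weights of conformers whose contributions partly cancel, while measured intensities depend on knowing the concentration. This sample will dry as a trifluoroacetate salt, and treating a weighed mono-salt (about 325 g/mol) as free betaine (about 211 g/mol) would by itself give roughly two-thirds of the true amplitude.

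Could the weaker curve mean that some R enantiomer is present? A mixture of about 5:1 would have that effect, but the calculation is too imprecise in intensity to support such an inference, and S would still predominate. Enantiomeric purity would need a separate measurement, such as chiral chromatography.

The shortfall is therefore within the ordinary disagreement between calculation and experiment. She should report the configuration as S, based on the agreement in sign and shape, and state the bandwidth, wavelength shift and any intensity scaling used.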